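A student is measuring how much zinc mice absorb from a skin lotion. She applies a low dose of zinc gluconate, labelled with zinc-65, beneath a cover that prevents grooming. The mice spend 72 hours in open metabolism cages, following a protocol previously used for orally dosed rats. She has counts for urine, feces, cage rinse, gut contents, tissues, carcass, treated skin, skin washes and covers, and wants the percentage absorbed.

**1. When does borrowing a rat collection scheme understate absorption in mice?**

It does so when absorbed label escapes by an uncollected route. With carbon-14, mice may exhale labelled CO₂ even though rats exhale almost none, and the loss after skin dosing may exceed that after oral dosing. A new species or route then calls for sealed chambers and expired-air traps.

**2. Does this student need to repeat her work with traps?**

No. Her label is zinc-65, which metabolism cannot turn into an exhaled gas. The mice may oxidize some gluconate to CO₂, but that carbon is unlabelled and takes no counts with it. Open cages are suitable.

**3. How should she calculate the result?**

She should correct the counts for decay, add the activity in urine, cage rinse, feces, gut contents, tissues and remaining carcass, divide by the applied activity, and multiply by 100. Washed dose-site skin is reported separately as potentially absorbable. Adding that skin, the washes and the covers gives total recovery, which should be 90–110% as usual.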